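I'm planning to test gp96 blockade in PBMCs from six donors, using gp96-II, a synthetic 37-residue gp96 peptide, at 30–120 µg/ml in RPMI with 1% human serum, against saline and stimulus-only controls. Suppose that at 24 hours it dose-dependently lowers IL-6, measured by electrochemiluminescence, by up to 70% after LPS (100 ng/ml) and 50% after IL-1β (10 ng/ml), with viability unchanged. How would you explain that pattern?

Let's follow the signal from stimulus to IL-6 reading. First, LPS must reach its receptor, and a peptide in large molar excess could bind it on the way. That might explain much of the LPS result. But IL-1β uses its own receptor, and typical endotoxin contamination at 10 ng/ml would be roughly a picogram per millilitre or less, so mopping up LPS is unlikely to explain that 50% fall.

Next, monocytes must survive to make IL-6. Unchanged viability argues against general toxicity, although lymphocytes dominate that measurement. Selective killing would have to remove around half the producers, which is possible but has no support here, and a monocyte count would check it.

Finally, secreted IL-6 must reach the assay antibodies. The peptide would have to hide half of it despite sample dilution and washing, which seems unlikely. Spiking IL-6 into peptide-containing medium would confirm recovery.

So we most likely have a real reduction in IL-6 production that extends beyond LPS sensing, through signalling shared by TLR4 and the IL-1 receptor, such as MyD88–NF-κB, or a shared amplification loop. LPS binding may add to the larger LPS effect. This fits gp96 blockade, but assigning it to gp96 needs a matched control peptide and evidence of target engagement.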